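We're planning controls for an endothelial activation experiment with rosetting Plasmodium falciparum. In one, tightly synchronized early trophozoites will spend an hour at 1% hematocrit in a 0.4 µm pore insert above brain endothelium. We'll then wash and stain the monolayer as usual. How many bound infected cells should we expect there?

The common worry is debris from bursting schizonts confusing the count, but early trophozoites won't burst within an hour.

You do have a binding surface surrounded by partners, which can produce misleading negatives. An antibody can similarly miss a precursor protein in fixed cells, possibly because a fold or partner hides its site. Rosettes probably shield infected cells, which is why adhesion assays may need unpurified rings overnight and an inverted gravity wash, purified mature cells being prone to clump. Labs disagree on the benefit, so check it if you ever measure direct adhesion.

But shielding changes a count only where contact is possible. Red cells cannot cross your filter, rosetted or otherwise. Expect zero, and run the hour with trophozoites as planned.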